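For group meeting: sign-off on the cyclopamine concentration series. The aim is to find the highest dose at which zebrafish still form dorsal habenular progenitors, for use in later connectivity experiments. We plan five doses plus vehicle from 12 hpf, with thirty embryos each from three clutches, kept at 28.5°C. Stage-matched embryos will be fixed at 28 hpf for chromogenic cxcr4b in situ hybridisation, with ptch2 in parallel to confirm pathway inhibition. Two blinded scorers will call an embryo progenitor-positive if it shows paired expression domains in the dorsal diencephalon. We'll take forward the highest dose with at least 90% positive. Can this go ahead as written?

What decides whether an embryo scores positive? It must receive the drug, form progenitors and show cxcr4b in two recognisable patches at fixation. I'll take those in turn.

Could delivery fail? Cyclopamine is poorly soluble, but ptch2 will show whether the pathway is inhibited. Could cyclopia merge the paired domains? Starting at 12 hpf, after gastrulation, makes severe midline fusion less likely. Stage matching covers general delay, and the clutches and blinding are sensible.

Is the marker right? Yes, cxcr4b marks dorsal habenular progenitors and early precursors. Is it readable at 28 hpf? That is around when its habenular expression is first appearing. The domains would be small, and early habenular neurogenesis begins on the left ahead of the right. So a neat symmetric pair would be a surprising thing for the habenulae to produce this early. Could something else supply it?

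It does, though that comes from a small amount of experimental evidence rather than deduction. At 28 hpf the paired cxcr4b patches are mainly projection neurons of the pineal, which lies between the habenulae. They can persist when Hedgehog signalling is lost and habenular progenitors fail to appear.

What would that do to the series? Every dose might score above 90%. You would take the highest forward and could end up studying connectivity in fish without dorsal habenulae, blaming absent projections on faulty wiring.

Is fixing later enough? It makes the true signal robust, but a rule that accepts any paired dorsal domains could still count the wrong structure. The scorers need to see where the pineal ends.

I would not sign off as written. Fix at about 36 hpf and combine fluorescent cxcr4b in situ with HuC/D and a nuclear stain. Outline the pineal by anatomy in dorsal confocal sections, then score each flanking habenula separately. Check that essentially all vehicle embryos are positive, and confirm the candidate dose with habenular brn3a at 48 hpf. An embryo with pineal staining alone counts as negative, however tidy its pair of patches.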